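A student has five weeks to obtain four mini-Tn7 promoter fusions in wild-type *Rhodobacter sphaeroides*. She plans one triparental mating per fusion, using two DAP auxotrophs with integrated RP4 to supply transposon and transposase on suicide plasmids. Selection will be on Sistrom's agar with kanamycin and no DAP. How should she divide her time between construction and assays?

Model answer: Donor overgrowth should not delay her, because neither donor grows without DAP. The weak point is that her timetable assumes a yield for a rare event requiring two transient inputs. Those yields differ widely among hosts, so a standard method may return nothing. Her inputs are the suicide plasmids, and in this species triparental mating can produce no colonies. She risks reaching her assay dates without strains.

She should reserve roughly three weeks for construction and begin two routes at once. The first is several matings per fusion with an added DAP-requiring RP4 helper, such as pEVS104, at the same volume as the transposon donor. Although apparently superfluous, this recovers integrants by an unknown mechanism.

The second is to build a recipient constitutively expressing tnsABCD from pBBR1, which gives substantially better recovery than plain triparental mating but costs a round of construction. Its integrants then need curing. About a third lose the plasmid after 24 unselected hours, so she should schedule patching of twenty colonies per fusion before any assays.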